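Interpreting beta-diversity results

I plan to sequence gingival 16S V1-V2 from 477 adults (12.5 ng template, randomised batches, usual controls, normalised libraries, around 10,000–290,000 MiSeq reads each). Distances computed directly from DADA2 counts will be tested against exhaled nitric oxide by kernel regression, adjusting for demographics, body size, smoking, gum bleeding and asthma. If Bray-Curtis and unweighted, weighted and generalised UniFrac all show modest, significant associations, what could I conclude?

The first thing I'd weigh is your 29-fold range in depth, since you are using unrarefied counts. Bray-Curtis responds directly to totals: identical communities at 10,000 and 290,000 reads would have a dissimilarity of about 0.93. Unweighted UniFrac responds to detection, and a taxon at 0.01% gives about one read in your shallowest library against 29 in your deepest.

To manufacture an association, though, depth must also track exhaled nitric oxide after adjustment. With fixed template input, normalised libraries and randomised batches, depth should mostly reflect pooling and sequencing variation, which would add noise and weaken a real association. Moreover, weighted and generalised UniFrac ordinarily work on proportions. Even at 10,000 reads, a taxon at 1% gives about 100 reads with roughly 10% counting error, small beside the severalfold differences between people. Significance in those two as well makes depth an unlikely explanation.

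The other issue is what links the two measurements. Oral bacteria reduce nitrate to nitrite, which can contribute to exhaled nitric oxide, but dietary nitrate, atopy or inhaled steroids could influence both the community and the gas. Modest effects of these could produce a modest association, so they limit a causal interpretation without making the association a sequencing artefact.

You could reasonably conclude that gingival community composition is modestly associated with exhaled nitric oxide after adjustment for your listed covariates. The pattern suggests that both membership and relative abundance are involved, although the four distances are correlated and are not independent confirmations. It would not identify the taxa responsible or the direction of any effect. I'd report an omnibus p-value and variance explained, along with a rarefied sensitivity analysis, which I would expect to preserve the finding.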